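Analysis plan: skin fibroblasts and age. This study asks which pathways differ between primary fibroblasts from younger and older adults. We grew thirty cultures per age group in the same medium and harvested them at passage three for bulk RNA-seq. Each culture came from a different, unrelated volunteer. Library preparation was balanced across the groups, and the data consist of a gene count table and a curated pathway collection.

We will use standard gene-set enrichment analysis with phenotype permutation. This test can report false enrichment when replicates are nearly identical, as with dishes of one cell line, because low dispersion lets abundant genes reach extreme signal-to-noise scores. Our cultures come from unrelated people, whose dispersions typically exceed 0.1, so scores should level off at modest counts. We will therefore normalize by median of ratios, rank genes by signal-to-noise ratio, shuffle the age labels 1,000 times, and report pathways with a false discovery rate below 0.05.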